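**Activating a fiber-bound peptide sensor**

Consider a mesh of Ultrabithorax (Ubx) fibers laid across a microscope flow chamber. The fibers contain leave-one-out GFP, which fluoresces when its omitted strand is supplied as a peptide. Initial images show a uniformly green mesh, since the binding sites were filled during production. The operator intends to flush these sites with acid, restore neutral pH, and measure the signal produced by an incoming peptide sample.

Include 1.0–1.25 M NaCl in both the pH 2 stripping solution and the refolding washes. An ordinary low-salt flush darkens the mesh but can leave it unresponsive, apparently because acidic residues surrounding the vacated pocket adhere to positively charged Ubx and bar incoming peptide. Concentrated salt weakens this attraction. The window is narrow: 0.5 M fails to restore binding, whereas 1.5 M leaves high background. Because the mechanism is inferred and the evidence covers one sensor, verify the chosen concentration on meshes incubated with and without peptide.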